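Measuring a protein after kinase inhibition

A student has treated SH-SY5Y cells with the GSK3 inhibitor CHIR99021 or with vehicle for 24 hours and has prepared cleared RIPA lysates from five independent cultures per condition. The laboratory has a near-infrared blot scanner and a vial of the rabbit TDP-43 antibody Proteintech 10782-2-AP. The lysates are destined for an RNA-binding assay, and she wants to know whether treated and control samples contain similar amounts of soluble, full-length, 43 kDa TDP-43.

She should use the antibody she has. The choice of TDP-43 antibody becomes critical when the target is the scarce endogenous 35 kDa fragment. The Proteintech polyclonal can miss that fragment even though its immunogen overlaps it, so Abcam ab57105 is the better starting point for fragment work. That preference has limited support, and laboratories report mixed results, so anyone measuring the fragment should compare both on their own lysate. This student is measuring only the full-length protein, which either antibody detects well.

The ordinary procedure therefore applies.

1. Measure the protein concentration of each lysate and load equal amounts on a 4–12% gel, with treated samples beside their vehicle controls.
2. Transfer the proteins to low-fluorescence PVDF by wet transfer, and block the membrane.
3. Incubate overnight at 4°C with 10782-2-AP, starting at 1:1,000. Include a mouse antibody against a loading control that the treatment does not alter.
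4. Wash, apply near-infrared anti-rabbit and anti-mouse secondaries that read in separate channels, and wash again.
5. Scan so that neither the 43 kDa band nor the loading control is saturated, because saturation compresses real differences.
6. Subtract local background from each band. Divide the full-length signal by the loading control signal in the same lane, then divide that ratio by the mean vehicle ratio on the blot.
7. Compare the conditions across the five biological replicates, and report the difference with a confidence interval. If a TDP-43 knockdown lysate is available, use it to confirm the identity of the band.

The result describes soluble full-length TDP-43, since insoluble material was discarded when the lysates were cleared. It supports no conclusion about cleavage, whether or not anything is visible lower in the lane. Soluble full-length protein is the quantity she needs, so there is no reason to buy a second antibody.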